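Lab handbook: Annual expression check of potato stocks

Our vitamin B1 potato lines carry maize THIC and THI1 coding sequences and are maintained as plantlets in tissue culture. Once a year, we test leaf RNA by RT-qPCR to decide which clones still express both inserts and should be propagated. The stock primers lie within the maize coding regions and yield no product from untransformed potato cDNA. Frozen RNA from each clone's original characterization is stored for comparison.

Coding-region assays mislead when they also detect the host's copies. In Arabidopsis given its own THIC and THI1, both totals can look normal despite a more than tenfold gain in free thiamin, apparently through native repression, even of THI1, which has no riboswitch. That situation requires transgene-specific assays and individual vitamer measurements. Our primers detect only the maize transcripts, so read them at face value.

1. Harvest leaves at the same age and hour as the archived sample, to keep the comparison fair.
2. Treat RNA with DNase and include controls without reverse transcriptase, because insert DNA also amplifies.
3. Run fresh and archived samples together with the stock primers and reference genes, to avoid differences between runs. Include untransformed potato to reveal contamination.
4. With efficiencies near 100%, calculate 2^(−ΔΔCq) against the clone's archived RNA, since untransformed potato provides no baseline signal.
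5. Propagate clones that retain both transcripts. Replace those that repeatedly lose either despite normal reference signals, because changes in potato's own genes cannot explain that loss.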